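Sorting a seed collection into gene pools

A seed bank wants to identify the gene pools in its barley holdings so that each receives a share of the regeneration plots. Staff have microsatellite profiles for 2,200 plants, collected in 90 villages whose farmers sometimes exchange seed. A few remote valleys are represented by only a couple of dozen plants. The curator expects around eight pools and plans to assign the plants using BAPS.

Allowing a few more clusters than expected is unsafe here. The maximum K also governs the fineness of the initial partition, and subtle minor pools merged at the outset may never separate, however often the run is repeated.

First cluster villages as units. Then cluster plants, keeping data and model identical, and subtract the best village log marginal likelihood from the best plant-level value. A negative difference signals a failed search. Increase the maximum by hundreds until the difference is at least zero and stops growing. No universally sufficient maximum is established.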